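A hasty reader would conclude that a protein vaccine is inactive if it barely stirs rare B cells after injection into mouse muscle, where an mRNA vaccine succeeds. Yet the same protein dose can work in the abdominal cavity. It possibly loses its structure when delivered into muscle.

Bacterial genetics offers a similar trap. Indole can shield Pseudomonas from an antibiotic, and a mutant left unshielded at the usual indole dose seems to lack a necessary gene. Raise or lower the dose, however, and protection may return.

The mechanisms differ, but each time identical treatment favours the candidate that the treatment happens to fit.

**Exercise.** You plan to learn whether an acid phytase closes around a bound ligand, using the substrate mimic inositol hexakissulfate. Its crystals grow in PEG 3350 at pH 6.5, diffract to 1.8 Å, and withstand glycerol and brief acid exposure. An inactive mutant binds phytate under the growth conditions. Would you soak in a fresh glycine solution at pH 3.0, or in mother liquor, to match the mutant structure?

**Solution.** Matching the liquor is as tempting as matching the injection route. Phytate corresponds to the mRNA or the normal bacterium, known to perform under the default, while the mimic may need something else.

The analogies cannot tell you which way to move. It is a particular fact, known for one acid phytase, that this mimic inhibits about a hundred times better at pH 3.0 than at 5.5, possibly because neighbouring carboxylates must be protonated. Mother liquor would probably give an empty enzyme, which says nothing about closure.

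Choose the fresh solution, after confirming the direction by measuring IC50 at several pH values with substrate fixed. Use 0.6 M glycine so that carryover and ligand cannot shift the pH, with 20% PEG 3350, 20% glycerol and inhibitor near its solubility limit, about 9 mM. Soak for 10–25 minutes at 16 °C, alongside ligand-free crystals for comparison. Then cryoprotect in 22% PEG and 30% glycerol, leaving pH, buffer and inhibitor unchanged.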